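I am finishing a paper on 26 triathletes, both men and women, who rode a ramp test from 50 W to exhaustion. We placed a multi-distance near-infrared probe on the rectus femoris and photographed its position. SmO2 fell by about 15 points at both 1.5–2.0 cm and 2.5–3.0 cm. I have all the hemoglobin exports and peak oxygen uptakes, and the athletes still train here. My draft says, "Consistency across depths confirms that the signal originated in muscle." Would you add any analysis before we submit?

Bring the athletes back, measure adipose thickness at the photographed site, and plot each person's fall against it. Do this soon, before their body composition changes, and include the leanest.

Your sentence needs this test because your two depths can share an error. Taking a slope across distances removes most of the effect of a thin absorber like skin pigment. It leaves in the several millimeters of fat that both pairs sample. That fat looks much like muscle in resting saturation but desaturates less on the ramp, so both of your 15-point falls could be too small.

From the exports, sum the oxygenated and deoxygenated signals, myoglobin included, to get HbT = HbO + HbR for each pair. Use SmO2 = 100 × HbO/HbT, and take the fall from the 50 W stage to exhaustion. Starting from light pedaling keeps out changes in blood flow and thigh geometry that may accompany the first pedal strokes.

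Now fit fall = a + b × thickness, once per pair, and give each b with its confidence interval. Smaller falls under thicker fat would support dilution. See whether the relationship survives allowing for sex and peak oxygen uptake, since either may track thickness. Your triathletes may span only a narrow range, in which case a flat fit would offer little reassurance.

Also report 100 × (HbT_long − HbT_short)/HbT_short. Fat has less hemoglobin than muscle, so an excess at the longer pair suggests layering despite equal saturations. Borrowing a second oximeter would not settle the issue, because it would look through the same fat.

Replace your sentence with "The choice between these separations had little effect on SmO2." If falls depend on thickness, add that they were probably attenuated, and account for thickness in any group comparison. If you cannot get the measurements, say that fat's contribution is unknown. Please do not publish corrected values, as the evidence is too slight to establish how much desaturation is missed.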